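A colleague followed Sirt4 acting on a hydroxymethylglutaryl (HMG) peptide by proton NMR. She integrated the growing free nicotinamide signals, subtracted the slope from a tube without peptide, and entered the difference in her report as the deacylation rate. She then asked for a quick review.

Equating nicotinamide with product works for acetyl peptide but overstates this rate roughly 2.5-fold. HMG peptide, though a good substrate, stimulates Sirt4 to hydrolyze NAD⁺ without deacylation, which a peptide-free tube cannot show. She should quantify both peptide forms by LC-MS against standards over the same interval, calculate f = product formed / net nicotinamide, and multiply her rate by f once it proves stable over time. An acetyl control should give nearly 1. Until then, she can use 0.4, marked provisional because the evidence is limited.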